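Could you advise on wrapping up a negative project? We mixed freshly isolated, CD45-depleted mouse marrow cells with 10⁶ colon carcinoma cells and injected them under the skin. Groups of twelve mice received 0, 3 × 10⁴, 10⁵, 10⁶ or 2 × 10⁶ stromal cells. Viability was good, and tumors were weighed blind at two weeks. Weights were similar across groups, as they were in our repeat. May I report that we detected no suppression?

Yes, you may. A null result in this assay can mislead when every treated group receives at least as many stromal cells as tumor cells. Suppression by fresh marrow stroma can be clear at one per ten tumor cells, slight at equal numbers and absent at two per tumor cell, so that design calls for a lower dose. Your series already includes ratios of 0.1 and 0.03, so you have not missed that range.

Go ahead with the ordinary write-up.

1. Plot every tumor weight by stromal dose, marking the two experiments separately.
2. Compare each dose with tumor cells alone, treating experiment as a block and adjusting for multiple comparisons.
3. Give confidence intervals, and check how large a reduction they still allow.
4. State that you detected no suppression at these doses, with this preparation, in this model.

The evidence for low-dose suppression is narrow, and laboratories report mixed results, so your outcome is plausible. Check the cell source, tumor line and doses of any report you compare with yours.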